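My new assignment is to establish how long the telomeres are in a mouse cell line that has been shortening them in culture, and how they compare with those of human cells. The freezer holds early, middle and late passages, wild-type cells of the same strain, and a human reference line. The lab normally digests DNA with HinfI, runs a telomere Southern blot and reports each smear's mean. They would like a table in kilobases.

These smears arise because HinfI cuts most of the genome into small pieces but spares the repeats and the adjoining DNA up to the first site. Mouse subtelomeres have few sites, so roughly 10–15 kb stays attached, against a few kilobases in humans. Raw means could overstate short mouse telomeres two- to threefold. A footnote would leave my table wrong, so I need to remove that offset.

First, I will use the wild-type cells and all the passages as a calibration series, since I need a wide range within one background.

Second, I will quantify the digested DNA fluorometrically and load equal amounts on one pulsed-field gel. Loading is critical because brightness will stand for repeat content. Short samples will also go on a constant-field 0.7% gel, since pulsed-field runs can miss fragments below about 5 kb.

Third, I will hybridize the denatured DNA with a telomeric probe and subtract background. Intensities ODᵢ at lengths Lᵢ give each lane's signal, I = ΣODᵢ, and mean, M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

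Fourth, I will fit M = S + kI within each gel. The zero-signal intercept S estimates the average subtelomeric length. I need straight lines and agreeing intercepts, because uneven loading or interstitial repeats can distort the fit.

Fifth, I will tabulate M − S with its uncertainty beside raw M. The human line needs its own offset or sequencing. Without a usable series, I can subtract about 10 kb and label it approximate, but that figure comes from C57BL/6 material, and other strains need recalibrating.

Finally, I will check the ratio by quantitative FISH, mixing both species on one slide and distinguishing them by centromere position.

If M approaches S, I will use nanopore sequencing, ligating an overhang-complementary adapter to undigested DNA and measuring from adapter to subtelomere. Complete reads favor short telomeres, so I will sort reads longest first and stop when read length falls below the running median telomere length. I will report that median and the fraction below 3 kb.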